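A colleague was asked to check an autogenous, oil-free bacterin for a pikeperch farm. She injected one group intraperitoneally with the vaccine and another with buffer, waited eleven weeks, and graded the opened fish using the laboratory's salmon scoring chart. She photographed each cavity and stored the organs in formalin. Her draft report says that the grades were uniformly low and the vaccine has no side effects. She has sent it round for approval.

The conclusion should read, "Adhesions were absent or minimal at eleven weeks; pigmentation, fluid and microscopic lesions were not separately assessed." Her chart is the Speilberg scale, which leaves pigment out until grades 5–6. Lack of oil is no guarantee, because unadjuvanted bacterin can produce pigment in adhesion-free rainbow trout. This rests on little evidence, and pikeperch need checking in their own right.

She should first return to the photographs and assign one grade for pigment and another for adhesions, using none (0), single (1), moderate (2) and extensive (3). Where the fat under the injection site is hidden, she should say so.

Neither grade detects fibrin or fluid. The stored organs should therefore be stained with martius scarlet blue as well as hematoxylin and eosin, and red fibrin deposits compared with those in controls.

Her late sampling cannot exclude temporary swelling or pigment. A repeat should add uninjected fish and a necropsy near week three, recording distension before the first cut and free fluid after it.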